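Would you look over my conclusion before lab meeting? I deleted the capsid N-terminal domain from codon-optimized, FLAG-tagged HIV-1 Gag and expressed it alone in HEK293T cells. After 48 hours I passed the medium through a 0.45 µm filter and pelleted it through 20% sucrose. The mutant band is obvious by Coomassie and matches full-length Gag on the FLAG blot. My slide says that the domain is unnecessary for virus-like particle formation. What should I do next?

That slide could have the answer backward. Gag lacking this domain can pellet strongly while forming large membrane patches and no recognizable particles. Shed membrane carrying aggregated Gag is the likely, unproven cause. Evidence is sparse, and proviral constructs may behave differently, so look at your own cells.

1. Transfect the mutant, full-length Gag and empty vector on separate occasions, running all three together each time.
2. From FLAG blots, report pelletable release as 100 × (mutant pellet/lysate) / (full-length pellet/lysate).
3. Most importantly, fix cells at 48 hours for thin-section electron microscopy. Survey plasma membranes, cytoplasm and extracellular space, confirming shells of roughly 100 nm in the full-length sample.
4. If the mutant shows round buds and free shells, keep your conclusion. If it shows only patches, examine its pellet as well. Finding only aberrant material means that the domain is needed for recognizable particles here, although misfolding could be the reason.

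Meanwhile, change the slide to say, "The deletion is released in pelletable form, and particle formation has yet to be determined."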